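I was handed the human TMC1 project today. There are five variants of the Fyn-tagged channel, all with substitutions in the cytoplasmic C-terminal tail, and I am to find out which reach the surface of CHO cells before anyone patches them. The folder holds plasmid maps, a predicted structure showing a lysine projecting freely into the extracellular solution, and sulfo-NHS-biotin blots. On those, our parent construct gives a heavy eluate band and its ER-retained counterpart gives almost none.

Ordinarily I would biotinylate the surface and blot, and the weakness of that is that a band reflects how readily a protein labels as well as how much has arrived. A channel without reachable extracellular lysines can look absent while sitting in the membrane. That is the likely, though untested, reason mouse TMC1 labels so poorly. With such a protein I would need confocal overlap with a membrane marker, backed by fractionation.

Does that apply to mine? The blots in the folder are of this very parent construct, and it labels far above the retained version. The model has an exposed lysine, and all five substitutions are across the membrane from it. I have no reason to expect labeling efficiency to differ, so I will biotinylate.

1. I will transfect the five variants, the parent and the retained version side by side, adding a parent dish that gets no biotin.
2. I will wash with ice-cold PBS and label with fresh sulfo-NHS-SS-biotin at 0.5 mg/mL for 30 minutes on ice, keeping amine-containing buffers away.
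3. I will quench with 100 mM glycine, wash, lyse in detergent with protease inhibitors, and clear the lysates.
4. After saving some input, I will incubate equal amounts of protein with streptavidin beads, wash them, and elute in reducing sample buffer.
5. I will blot inputs and eluates for TMC1, for Na/K-ATPase to follow recovery, and for a cytosolic protein to catch leaky cells.
6. Using unsaturated exposures, I will divide eluted TMC1 by eluted Na/K-ATPase and express that relative to the parent. Eluate over input will help me separate poor delivery from poor expression.
7. I will repeat this in at least three independent transfections and call differences within replicate scatter ties.

The best-delivered variants then go to the rig. Surface amount does not fix current size, so that remains for the recordings to settle.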